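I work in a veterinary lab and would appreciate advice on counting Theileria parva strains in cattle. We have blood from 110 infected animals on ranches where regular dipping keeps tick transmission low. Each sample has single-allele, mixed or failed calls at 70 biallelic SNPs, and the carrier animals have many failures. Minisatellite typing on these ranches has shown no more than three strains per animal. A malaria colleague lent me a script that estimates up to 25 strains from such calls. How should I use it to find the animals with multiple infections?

People usually leave the upper bound high, but in THE REAL McCOIL's categorical method this can give single-strain samples very high estimates at low transmission, even without mixed calls. Many failed or minor-allele calls increase the risk, so watch your carriers. If that is your script's method, set maxCOI to 3, following the minisatellites, and start M0 at 2. The evidence comes from malaria simulations, so vary both settings and compare animals individually. Discount jumps in samples without mixed calls, and raise the cap if animals reaching it have enough mixed calls to support more strains.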